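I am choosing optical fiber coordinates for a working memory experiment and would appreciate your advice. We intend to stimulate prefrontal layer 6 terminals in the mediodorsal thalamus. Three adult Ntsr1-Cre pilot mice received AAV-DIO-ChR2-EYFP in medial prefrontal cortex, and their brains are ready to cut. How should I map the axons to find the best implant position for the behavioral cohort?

Your first instinct will probably be to aim at the brightest thalamic patch. Before that, establish which neurons carry the opsin, or you could implant above very few terminals and misread unchanged behavior.

In this cortex, some labs see chiefly layer 6 corticothalamic cells with scattered layer 5 cells (a line listed as GN209). Others see only a modest layer 5a population that richly innervates accumbens (GN220). These mixed observations rest on few animals, and nobody has established that founder line is responsible. Let your pilots decide.

1. Get the founder designation from your colony records.
2. Section the whole brain, and enhance EYFP with an antibody.
3. Stain the injection site for calbindin, Ctip2 and FoxP2. Count labeled cells in layer 5a, between the first two bands, and in FoxP2-rich layer 6.
4. Measure axon length per imaged volume in both accumbens and thalamus.

If layer 6 cells and thalamic axons dominate, implant above the densest field. If layer 5a dominates, pilot FoxP2-Cre instead, allowing for its minor layer 5 labeling and its projection to the ventral tegmental area.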